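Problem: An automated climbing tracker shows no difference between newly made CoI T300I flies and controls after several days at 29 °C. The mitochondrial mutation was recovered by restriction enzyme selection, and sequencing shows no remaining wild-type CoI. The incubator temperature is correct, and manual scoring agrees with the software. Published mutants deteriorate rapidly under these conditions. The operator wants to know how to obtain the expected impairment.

Likely cause: The line inherited a different mitochondrial background from the original mutant. T300I is harmful when CoIII residue 109 is leucine, but climbing and lifespan are essentially normal when it is proline. Most surveyed stocks carry proline, including the w1118 tested. Both variants are harmless alone, so a healthy donor tells you nothing. Selecting again from the same mothers or backcrossing to other males will not supply leucine.

Remedy:

1. Genotype CoIII in the line first. If it encodes proline, the tracker's result is expected. Save these flies as a suppressed comparison.
2. Compare the complete mitochondrial coding regions of candidate cultures with the original mutant or its parent, where available. Include germline drivers, and do not rely on stock labels.
3. Remake the allele from the original lineage or the closest match homoplasmic for leucine 109. Use that lineage's females in every cross and introduce transgenes through males.
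4. Confirm homoplasmy at both sites. Retain the donor or a silent mutant as a control, and backcross everything to one nuclear background.
5. Verify impairment and death within five days at 29 °C in a few vials before resuming tracking.

If a leucine line remains healthy, test whether the rescue follows mothers after backcrossing. Only this one interacting pair is established here, and nuclear modifiers remain possible.

To map an unknown maternal modifier, combine the mutant and suppressing genomes by cytoplasmic transfer. Select recombinants with a germline restriction enzyme that cuts each genome at a different position. Allow for thousands of females, as only about 1–10% may yield recombinants. Among those retaining T300I, identify the segment shared by rescued lines and narrow it with an enzyme that cuts closer. Selectively cut residual wild-type genomes to exclude them as the source of rescue. Finally, remake the mutation in a background naturally carrying the candidate variant.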